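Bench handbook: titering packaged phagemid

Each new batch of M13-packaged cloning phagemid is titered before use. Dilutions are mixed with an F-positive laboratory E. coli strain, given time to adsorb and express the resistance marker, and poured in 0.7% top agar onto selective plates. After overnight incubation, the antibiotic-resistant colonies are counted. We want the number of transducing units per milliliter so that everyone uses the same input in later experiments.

Use the usual 0.7% top agar and count as normal. Firm overlays can cause undercounting when the readout is plaques, probably because progeny phage must travel through the gel to make a visible clearing. Here the readout is colonies. Each particle delivers its marker in liquid before pouring, and the recipient cell only has to grow where it lies, so there is no reason to soften the gel.

1. Mix each dilution with an excess of cells, so that few cells receive more than one particle.
2. Keep adsorption and recovery times constant, because both can affect the count.
3. Pour duplicate plates with top agar cooled to about 45 °C, which avoids killing the cells.
4. Include cells-only and phagemid-only plates to reveal resistant bacteria from either source.
5. Count plates with roughly 30 to 300 colonies, including those embedded in the layer, to balance sampling error against crowding.
6. Divide the count by the product of the dilution and the milliliters of diluted phagemid plated. Report transducing units per milliliter, since the assay measures marker delivery.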